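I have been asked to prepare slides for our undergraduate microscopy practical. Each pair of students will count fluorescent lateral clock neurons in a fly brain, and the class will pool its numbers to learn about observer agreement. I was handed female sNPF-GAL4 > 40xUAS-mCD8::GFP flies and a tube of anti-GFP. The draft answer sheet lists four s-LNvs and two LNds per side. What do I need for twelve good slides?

I should stain a trial batch before adopting that answer sheet. Its numbers describe the peptide, and this driver rarely labels those cells, even with amplified GFP. I expect about zero in females, and males would offer under 0.5 of each type per side. Evidence for those rates is limited, so I'll locate the cells with Timeless and PDF around ZT20 and score their GFP myself. If the mushroom bodies glow while the clock cells stay dark, I'll switch to PDF-GAL4 and rewrite the exercise around the ventrolateral neurons.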